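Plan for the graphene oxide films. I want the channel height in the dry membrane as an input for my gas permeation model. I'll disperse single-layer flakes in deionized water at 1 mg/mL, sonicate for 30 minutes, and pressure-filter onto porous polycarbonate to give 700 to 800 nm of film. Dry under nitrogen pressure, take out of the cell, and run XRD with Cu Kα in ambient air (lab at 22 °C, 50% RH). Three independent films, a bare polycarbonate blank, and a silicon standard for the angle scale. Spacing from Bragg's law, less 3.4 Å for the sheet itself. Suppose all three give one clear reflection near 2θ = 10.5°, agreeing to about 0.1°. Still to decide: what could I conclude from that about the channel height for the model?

Graphene oxide sheets carry hydroxyl, epoxide and carboxyl groups that draw water between the layers, so the spacing follows humidity. A film under a micron thick takes up water over minutes to hours, and nitrogen drying will not protect it during mounting and scanning in room air.

With λ = 1.54 Å, a reflection at 10.5° gives d = 8.4 Å and a nominal channel of 5.0 Å. Is the swelling large enough to matter? Well-dried graphene oxide typically has a spacing of roughly 6 to 7.5 Å, depending on oxidation, leaving about 2.5 to 4 Å. That difference spans the kinetic diameters of H2, CO2 and N2, so it could change the predicted sieving entirely. Agreement to 0.1° (about 0.08 Å) shows only repeatability, since all three films share the same air.

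I can therefore report 5.0 Å for ambient conditions, but it will overestimate the dry channel. For the model, I will rescan under dry nitrogen or vacuum, without strong heating, until the peak stops moving.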